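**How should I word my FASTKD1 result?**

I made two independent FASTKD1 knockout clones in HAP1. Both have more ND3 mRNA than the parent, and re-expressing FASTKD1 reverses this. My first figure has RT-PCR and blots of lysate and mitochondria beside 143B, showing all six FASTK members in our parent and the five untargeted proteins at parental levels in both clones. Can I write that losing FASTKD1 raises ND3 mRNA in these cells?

**Best answer:** Yes, the ordinary single-knockout interpretation applies.

This kind of result becomes harder to read when the parent is already missing a family member. HAP1 can lack FASTKD2, in which case targeting that gene removes nothing and targeting a relative leaves two members missing. Other laboratories do appear to detect it, which is why anyone using HAP1 should test their own stock against an expressing line. Trouble also arises when the edit raises or lowers another member, making part of the phenotype potentially indirect.

Your first figure settles both points. The parent expresses all six members, and the other five hold steady after editing. You have no missing paralog to restore and no reason to change cell lines. The independent clones and rescue then do their usual job of tying the effect to your edit.

Write, "Loss of FASTKD1 increased steady-state ND3 mRNA in HAP1 cells, and re-expression reversed the increase." Give the effect size and the variation across biological replicates, cite that figure, and go ahead.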